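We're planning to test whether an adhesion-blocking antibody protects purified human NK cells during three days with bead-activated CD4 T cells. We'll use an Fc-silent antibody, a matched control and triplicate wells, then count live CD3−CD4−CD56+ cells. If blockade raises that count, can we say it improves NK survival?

One would normally worry about the antibody triggering NK Fc receptors, but yours is Fc-silent.

I'd look instead at identifying cells by traits that your conditions might redistribute. When a second population takes on a supposedly unique trait, it gets counted as the first. Pink root nodules usually signify bacterial infection, but hormone-treated chickpeas make uninfected pink ones, with a pigment nobody has identified.

Similarly, about 6–40% of NK cells can acquire CD3 from activated T cells, and many become CD4-dim, so your gate discards them. Blocking adhesion may reduce that transfer, returning cells to the gate and mimicking protection.

To distinguish these explanations, check NK purity and label before mixing, using 5 µM CFSE for 10–15 minutes at room temperature. Quench and wash. Harvest with EDTA and pipetting, check that conjugates have separated, and count live CFSE-positive singlets in both arms, including CD3-positive and CD4-dim events. A real gain in NK numbers should persist in that count.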